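A criterion modelled on ordinary successes makes its mistakes among the unusual ones. When single mammary cells are cultured in gel, scoring only visible organoids overlooks progenitors with few descendants. Replating the seemingly empty wells shows that many are productive, and that small output has been mistaken for none.

Likewise, software that recognises a port call only from a position transmitted in port misses vessels whose transmitters go silent there. Landing receipts can establish that they docked. In both cases, separate evidence recovers what the criterion excludes.

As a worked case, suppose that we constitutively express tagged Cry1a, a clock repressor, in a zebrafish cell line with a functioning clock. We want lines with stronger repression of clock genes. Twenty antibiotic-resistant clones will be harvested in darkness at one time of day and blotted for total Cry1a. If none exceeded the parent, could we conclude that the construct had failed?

That verdict would rest on one outward sign, and so would misclassify every success that lacks it. Extra protein corresponds to the visible organoid or the transmitted position, while repression is the event that matters.

There is specific reason for doubt. Limited evidence from human cells shows that stable CRY1 expression can leave total protein below parental, with mRNA up tenfold and targets repressed. It probably suppresses both its own gene and its stabilising partners. In zebrafish this is only a suspicion, but we might abandon a working construct.

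We could not conclude failure, and should never screen these clones for increased total protein. Instead, retain all with a full-length tagged band, however weak. Measure a direct target, such as per1b mRNA, across a day against empty-vector cells. Working clones should show reproducible repression, whatever their total Cry1a.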